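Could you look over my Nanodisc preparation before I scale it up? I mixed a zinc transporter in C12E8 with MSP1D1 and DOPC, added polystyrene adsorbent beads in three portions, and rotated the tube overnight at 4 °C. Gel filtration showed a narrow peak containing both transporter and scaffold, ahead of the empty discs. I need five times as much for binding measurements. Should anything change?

A hasty review would reject your cold incubation and warm the transporter needlessly. Cold assembly is a concern when methyl-β-cyclodextrin captures detergent quickly, probably faster than even fluid lipids can exchange. That procedure calls for 10–15 minutes at 30 °C. Your beads withdraw detergent gradually, so that reasoning does not apply, and your narrow peak supports the conditions you chose. Scale all components and beads fivefold at the same concentrations, rotate overnight at 4 °C, remove the beads, and run gel filtration. Pool the fractions where transporter and scaffold coelute.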